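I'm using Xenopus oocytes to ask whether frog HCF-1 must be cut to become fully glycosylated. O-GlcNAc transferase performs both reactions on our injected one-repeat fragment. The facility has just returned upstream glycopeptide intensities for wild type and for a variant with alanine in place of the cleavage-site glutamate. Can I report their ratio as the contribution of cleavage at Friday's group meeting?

That ratio could credit cleavage with a loss caused by the mutation itself. In human HCF-1, this substitution binds the transferase more tightly and suppresses nearby glycosylation, probably by trapping it. Test that possibility in frog.

Keep the glutamate and disable docking by making alanines of the threonines matching human repeat positions 17, 19, 21 and 22. Separately, delete the repeat. Check that both resist cutting and that the upstream region binds the enzyme alone. If both retain wild-type glycosylation, cleavage contributes little, whatever your current variant shows.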